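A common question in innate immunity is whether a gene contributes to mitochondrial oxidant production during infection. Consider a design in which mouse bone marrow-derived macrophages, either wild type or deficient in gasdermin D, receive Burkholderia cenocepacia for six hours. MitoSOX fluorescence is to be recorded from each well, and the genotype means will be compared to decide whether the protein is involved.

This design gives similar readings, but wild-type cells lyse more, so the similarity does not establish independence from gasdermin D. When glycine suppresses the excess lysis, wild type reads higher, possibly because rupture otherwise hides signal.

Run infected and uninfected cells of each genotype both with and without 5 mM glycine, added one hour before infection and maintained throughout. Confirm that glycine equalizes lactate dehydrogenase release, and express MitoSOX fluorescence relative to untreated cells. Report both comparisons, stating that the genotype difference applies to glycine-protected cells.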